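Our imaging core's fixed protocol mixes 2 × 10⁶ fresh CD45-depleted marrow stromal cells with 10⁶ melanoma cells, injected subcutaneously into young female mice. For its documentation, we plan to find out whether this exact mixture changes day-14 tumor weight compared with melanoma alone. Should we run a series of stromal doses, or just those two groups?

Best answer: Testing one large dose is often risky, since an effect that exists at smaller amounts can vanish at larger ones. These very cells can restrain tumors at one per ten tumor cells, only slightly at parity, and not at all at your ratio. The reason isn't known, and reports from different labs conflict, so someone asking whether stroma can suppress at all should check a low dose.

But you are documenting a fixed recipe. Even if a twentieth of the dose suppressed beautifully, that wouldn't alter what your mixture does. Run the two groups, which is the direct check for your purpose. Randomise about twelve mice to each, weigh the tumors blind, and report the difference with its confidence interval as applying to two stromal cells per tumor cell.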